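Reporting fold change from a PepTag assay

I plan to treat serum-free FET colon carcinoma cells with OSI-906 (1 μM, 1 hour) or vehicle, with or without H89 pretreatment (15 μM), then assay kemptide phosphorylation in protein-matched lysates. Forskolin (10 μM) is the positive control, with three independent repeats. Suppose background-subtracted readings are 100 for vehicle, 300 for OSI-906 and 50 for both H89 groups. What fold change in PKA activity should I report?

Kemptide phosphorylation is most easily interpreted with purified PKA, where nothing else can act on the peptide. In a crude lysate, the assay relies on PKA being the dominant kemptide kinase. Relatives such as RSK and S6K can also phosphorylate it, and 15 µM H89 inhibits several of these, so H89 sensitivity alone does not prove identity.

To explain your result, however, those kinases would have to supply much of the extra 200 units. Kemptide is an excellent PKA substrate, and blocking IGF1R should generally lower Akt and S6K activity and is unlikely to activate RSK strongly within an hour. They may contribute some baseline signal, but they are an unlikely source of the rise. Adding PKI peptide to the reaction would confirm this if needed.

The other concern is treating the 50 units left after H89 as a non-PKA blank. Subtracting them gives 250/50, or fivefold, but that assumes H89 removes all PKA activity and nothing else. It is a reversible, ATP-competitive inhibitor given to intact cells, then diluted during lysis and assayed against added ATP. The remainder could therefore include PKA, and it cannot serve as a defined blank.

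Report a threefold increase over vehicle (300/100), described as PKA activity measured by kemptide phosphorylation. Show both H89 groups separately at 0.5 times vehicle, and state that H89 pretreatment abolished the OSI-906-induced increase.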